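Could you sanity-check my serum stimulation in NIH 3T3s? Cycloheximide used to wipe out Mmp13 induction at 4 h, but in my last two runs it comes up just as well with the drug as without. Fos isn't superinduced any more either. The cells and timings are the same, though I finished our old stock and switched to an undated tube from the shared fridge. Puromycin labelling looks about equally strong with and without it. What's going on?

The undated cycloheximide is almost certainly inactive or much weaker than you think. A working dose should nearly abolish puromycin labelling, so your cells are still translating. That also explains why Mmp13, which needs new protein, is induced and why Fos is no longer superinduced.

1. Make a fresh stock from powder, for example 50 mg/ml in DMSO, and freeze dated, single-use aliquots at -20 °C.
2. Compare vehicle, the fridge tube and the fresh stock at your usual dose (10 µg/ml is typical). Pretreat for 30 minutes, add about 1 µg/ml puromycin for the last 15 minutes, and blot. Include a lane without puromycin, which the fresh drug should bring you close to.
3. Repeat the stimulation, keeping the drug present throughout. If you add serum by changing the medium, that medium needs cycloheximide too, because the block reverses quickly on washout.

If the fresh stock also fails, recheck the dilution and try anisomycin or emetine. Emetine is the better substitute here, since anisomycin strongly activates stress kinases and can induce Fos by itself.

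Treat the last two runs as failed drug controls. They give you no reason to doubt your earlier Mmp13 result.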